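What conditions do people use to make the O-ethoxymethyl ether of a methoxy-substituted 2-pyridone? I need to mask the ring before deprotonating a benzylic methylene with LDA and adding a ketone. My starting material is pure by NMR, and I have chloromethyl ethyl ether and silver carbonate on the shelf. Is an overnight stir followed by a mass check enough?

Skip the silver. With this reagent it can give solely the N-isomer, which less polar solvents also favour. That isomer has the same mass and can turn purple with LDA without adding to your ketone.

Use dry DMF (0.3 M), diisopropylethylamine (2 equivalents) and the chloromethyl ether (3 equivalents, a volatile carcinogen) for about 3 hours at room temperature. Expect mostly O-ether, and separate it on silica. Precedent is limited, so check the acetal carbon by NMR: about 91 ppm indicates oxygen, whereas 71–78 ppm indicates nitrogen.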